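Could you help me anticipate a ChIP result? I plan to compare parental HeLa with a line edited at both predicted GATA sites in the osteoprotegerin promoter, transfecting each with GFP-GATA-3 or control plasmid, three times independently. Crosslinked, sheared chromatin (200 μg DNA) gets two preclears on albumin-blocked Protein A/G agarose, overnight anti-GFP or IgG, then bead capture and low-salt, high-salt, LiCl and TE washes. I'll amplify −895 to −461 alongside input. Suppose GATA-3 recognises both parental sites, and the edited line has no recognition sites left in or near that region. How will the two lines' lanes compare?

Crosslinked ChIP is well established in cultured animal cells. It relies on formaldehyde reaching the nucleus, chromatin shearing into short fragments and the epitope remaining accessible. HeLa expressing a GFP-tagged DNA-binding protein should meet these conditions. The roughly 435 bp amplicon is longish, but ordinary fragments of 500 to 1,000 bp will support it.

Overexpressed GATA-3 could also crosslink to DNA lacking its motif, recovering the promoter from both lines. To erase the difference, however, that recovery would have to rival occupancy at two recognised sites. Transient nonspecific contacts are spread across the genome and should contribute much less at this locus, while preclearing and the salt and LiCl washes reduce chromatin sticking to beads. A faint background band is plausible, but equal bands are unlikely unless PCR reaches its plateau. Recovery through a neighbouring site on the same fragment is also unlikely, since none remains nearby.

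The parental line expressing GFP-GATA-3 should therefore give a clear anti-GFP band, while the corresponding edited lane should be faint or blank, close to background. IgG and control-plasmid immunoprecipitations should be faint or blank in both lines, and both inputs should amplify comparably.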